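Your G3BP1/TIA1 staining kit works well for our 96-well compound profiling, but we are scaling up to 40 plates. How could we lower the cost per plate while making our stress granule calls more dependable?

The biggest savings usually come from using less antibody, and the biggest gains in reliability from good plate controls and hit confirmation. Pilot these changes on one or two plates first:

- Titrate the antibodies at the recommended concentration and at two-, four- and eightfold dilutions, trying overnight incubation at 4°C. Keep the lowest concentration that preserves control separation.
- Reduce staining volumes to 30 to 40 µl in sealed plates. With automated dispensing, 384-well plates need only 10 to 15 µl and cut the plate count fourfold.
- Reserve a single lot for the campaign, and ask for bulk pricing.
- Include at least four vehicle and four arsenite wells (0.5 mM, 45 minutes) per plate, aiming for a Z′ above 0.5.
- Count cytoplasmic puncta positive for both markers, and report the percentage of positive cells from at least 500 per well. Fix the analysis settings beforehand and flag wells with substantial cell loss.

Staining only G3BP1 and reserving TIA1 for hits saves more if your reagents are separate, but keep both if you expect subtle effects.

Retest hits as dose responses, with unstained wells to catch fluorescent compounds. G3BP1 and TIA1 also mark other assemblies, so call induced puncta "stress-like" until checked. Canonical granules should contain eIF3b and dissolve with cycloheximide (100 µg/ml, 30 minutes). Weigh both tests, since noncanonical granules can lack eIF3. If suppressors matter too, add arsenite after compound pretreatment, because unstressed cells have almost no granules to lose.

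Run batches of eight to ten plates, staggering dosing to match fixation, since timing drift can easily look like compound activity.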